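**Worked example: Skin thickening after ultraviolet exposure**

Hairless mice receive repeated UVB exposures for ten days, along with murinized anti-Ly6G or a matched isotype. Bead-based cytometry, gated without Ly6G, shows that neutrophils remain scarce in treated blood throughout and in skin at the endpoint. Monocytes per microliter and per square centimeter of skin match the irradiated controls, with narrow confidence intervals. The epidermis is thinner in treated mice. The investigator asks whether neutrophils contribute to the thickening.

A depletion experiment becomes hard to interpret when the treatment also increases another inflammatory population. Murinized anti-Ly6G can do this to monocytes, in which case the work should be repeated with a regimen shown to leave them unchanged. Here, however, absolute monocyte numbers match the controls in both blood and skin, and the intervals are narrow enough to exclude a material shift. There is no monocyte rise to explain the phenotype, and no second regimen is needed on that account.

The ordinary analysis therefore applies. Measure epidermal thickness at several evenly spaced sites on coded sections, and average the readings to obtain one value per mouse. Subtract the isotype group's mean from the depleted group's mean, and report the difference with its 95% confidence interval, using Welch's method if the values are reasonably normal. Present the neutrophil and monocyte counts alongside it.

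If the interval lies below zero, conclude that the experiment supports a neutrophil contribution to UVB-induced thickening under these conditions.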